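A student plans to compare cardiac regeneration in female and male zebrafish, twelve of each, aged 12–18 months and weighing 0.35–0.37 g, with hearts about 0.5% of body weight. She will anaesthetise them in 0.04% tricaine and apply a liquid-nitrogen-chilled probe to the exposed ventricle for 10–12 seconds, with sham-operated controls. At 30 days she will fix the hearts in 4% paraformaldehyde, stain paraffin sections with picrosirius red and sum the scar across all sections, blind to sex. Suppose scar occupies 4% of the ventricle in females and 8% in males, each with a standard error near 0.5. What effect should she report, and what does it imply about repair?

Suppose we announce that females repair better and turn out to be wrong, despite clean shams and blind scoring. Working backwards, we reach the freeze. Shams have no frozen tissue, and day-30 sections show only what remains, so neither tells us whether the sexes began with equal wounds.

How unequal would they need to be? Let's take a rough starting injury of 20–25% of the ventricle. If a fixed proportion is cleared, males would need twice the initial injury to explain the result. If a fixed amount is cleared, they would need about a fifth more, consistently across the group. The obvious cause would be a smaller male ventricle meeting the same probe. But our fish are closely matched in weight, with hearts of about 1.8 mg, and receive the same freeze. Variation between 10 and 12 seconds should add scatter without favouring either sex. If eggs contribute to female weight and their hearts are slightly smaller, females would receive the larger proportional wound, which works against the observed difference. Unequal injury is therefore an unlikely explanation.

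We might also wonder whether processing distorts the measurement. Paraffin embedding shrinks tissue, but we express scar relative to the same ventricle and treat both sexes alike. Summing all sections avoids missing part of the wound, and shams show the normal collagen background. Nothing there plausibly creates a twofold sex difference.

She should report that females have about half the residual scar of males at 30 days, 4% against 8%. The difference is 4 percentage points, with a standard error of about 0.7 and a 95% interval of roughly 2.5–5.5 points. We can reasonably read this as more advanced repair in females at that time. It doesn't establish that they regenerate twice as fast, or that males won't catch up, since scar resolution normally continues beyond 30 days.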